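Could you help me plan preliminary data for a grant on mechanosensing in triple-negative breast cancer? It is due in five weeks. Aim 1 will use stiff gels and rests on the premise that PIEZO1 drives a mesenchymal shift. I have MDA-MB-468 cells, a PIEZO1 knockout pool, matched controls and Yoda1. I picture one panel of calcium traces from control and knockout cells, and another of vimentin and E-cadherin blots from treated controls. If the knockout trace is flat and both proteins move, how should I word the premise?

Add the knockout to your blot panel before you write that sentence. In a pooled knockout of these cells in 0.5% serum, Yoda1 no longer raises calcium acutely, but its effects on those two proteins are only partly reversed. Your two panels could therefore look perfect and still overstate the channel's role. Late effects do often collapse with PIEZO1 loss, and experience differs between labs, so find out what your cells do.

1. Plate control and knockout cells together, in the same medium, and give each vehicle or your working dose of Yoda1.
2. Blot vimentin at 24 hours and E-cadherin at 72 hours. Keep the calcium panel as evidence that the acute response is gone.
3. For each protein, work out the change from vehicle in each population, then compare those changes.
4. Claim for PIEZO1 only what the knockout takes away. If the response shrinks but survives, write "partly reversed by pooled PIEZO1 knockout" and give the rest no cause. It could come from another Yoda1 target or from functional alleles in the pool.
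5. If there is a remainder, propose trying the same comparison in validated null clones. They take weeks, so lead with the marker Aim 1 most needs.

Is this sure to settle things? You can rely on the side-by-side blots to test the claim you are actually making, though they may not give the answer you hope for. The clones are worth a try. A response in truly null cells doesn't require PIEZO1, but variation among clones may cloud the comparison.

The Yoda1 pattern isn't established for mechanical activation, so write a knockout arm into the gel experiments as well. Spend your five weeks on the blots, and build the premise on the part of the response that they tie to the channel.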